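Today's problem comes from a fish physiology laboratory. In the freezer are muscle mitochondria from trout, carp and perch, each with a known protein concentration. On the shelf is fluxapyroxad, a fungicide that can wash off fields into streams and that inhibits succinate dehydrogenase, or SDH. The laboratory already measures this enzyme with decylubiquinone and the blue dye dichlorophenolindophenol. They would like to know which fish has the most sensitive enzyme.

Think about where this fungicide sits. It occupies the quinone site, so the decylubiquinone in the dye assay competes with it and makes it look weaker. For simple competition, IC50 = Ki × (1 + [Q]/Km). Each fish may have its own Km, so you cannot count on the error cancelling.

So add no quinone. Let the membrane's own supply carry electrons to complex III, and measure succinate:cytochrome c reductase.

Make up 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Leave out antimycin, because you need complex III working. Now dilute the thawed preparations to similar uninhibited SDH activity. Please underline activity. The IC50 depends on it, and equal protein does not guarantee it.

Preincubate with succinate, then with fungicide, from nanomolar to several hundred micromolar if it dissolves, keeping DMSO constant. Start with 50 µM oxidized cytochrome c and watch absorbance climb at 550 nm. Subtract the rate that survives 10 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the solvent control rate and h is the slope.

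Could you have inhibited complex III instead? To find out, titrate again in every fish with 20 mM glycerol-3-phosphate replacing succinate. This bypasses SDH but uses the same native quinone and complex III. A much higher IC50, usually over tenfold higher, points to SDH. If this route is inhibited, test its dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, remembering that added quinol makes the latter only indicative. When a control IC50 comes near the succinate value, say that both complexes may contribute.

How large would the dye assay's bias have been? That is uncertain, but you can test for competition by adding 80 µM decylubiquinone to partly inhibited and control cuvettes. Percent inhibition should drop.

Finally, your IC50s describe this pathway under these conditions, and they do not tell you what harms a living fish. For Ki, purified enzyme, or a complex III that is defective or more sensitive than SDH, use a defined quinone titration.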